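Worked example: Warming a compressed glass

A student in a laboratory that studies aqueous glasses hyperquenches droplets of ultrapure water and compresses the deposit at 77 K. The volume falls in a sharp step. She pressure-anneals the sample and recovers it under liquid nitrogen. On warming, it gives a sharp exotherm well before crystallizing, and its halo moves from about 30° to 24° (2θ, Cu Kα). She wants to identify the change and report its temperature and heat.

A compression step, an exotherm and a halo shift are ambiguous when a glass holds enough solute to govern its mobility. Such a glass can soften near 140 K and lose its densification continuously, imitating water's polyamorphic transition. One must then ask whether the pressure-annealed dense glass retains a separate, lower glass transition, and follow the pathway by diffraction.

This deposit, however, is pure water. There is no solute-dominated glass to produce the imitation, and the conversion of high-density to low-density amorphous ice is well established. The student can use the ordinary analysis.

1. Calibrate the calorimeter's temperature and heat flow at the heating rate used, and check the diffractometer's angle scale against a standard.
2. Keep the sample near liquid nitrogen temperature during transfers, since accidental warming converts some of it and lowers the measured heat.
3. Inspect the patterns from before and after the first exotherm for sharp ice reflections. Broad halos without appreciable new peaks show that the event connects two amorphous states.
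4. Locate both halo maxima with the same background treatment. The higher angle belongs to the dense form.
5. Draw a baseline under the first exotherm, find the onset from the tangent to its leading edge, and integrate the peak, excluding the later crystallization. Divide by the amount of water.
6. Repeat on fresh pieces, and report the onset, heat and scatter together with the heating rate and pressure history.

She can then state that high-density amorphous ice transformed to low-density amorphous ice. No concentration series is needed for that conclusion. Results on aqueous glasses differ among laboratories and preparation routes, so she should check her values against those for similarly annealed water, and should not assume that the assignment carries over to solutions.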